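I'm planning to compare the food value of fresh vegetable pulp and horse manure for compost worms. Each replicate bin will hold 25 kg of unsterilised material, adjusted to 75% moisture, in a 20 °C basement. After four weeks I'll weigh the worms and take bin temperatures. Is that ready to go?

**Best answer:** People will warn that pulp is wetter, but you're already matching moisture.

I'd question the four unobserved weeks, because anything shorter than the gap between measurements can fall entirely inside it. Cell biologists taking slow time-lapse images miss most of the seconds-long visits that the protein PP7 makes to RNA, though why those are so brief is unknown.

Your missed event could be a spell of composting heat. If it checks growth and then passes, you'd wrongly call that feed poor.

In black soldier fly rearing, substrates sharing a room can diverge by over 20 °C and converge by harvest. I can only suspect this in your bins, so measure each core at least daily from filling. Check the edges too, and note where the worms sit. Credit nutrition only if the curves stay similar. Otherwise, report the effect of feed and bin conditions together.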